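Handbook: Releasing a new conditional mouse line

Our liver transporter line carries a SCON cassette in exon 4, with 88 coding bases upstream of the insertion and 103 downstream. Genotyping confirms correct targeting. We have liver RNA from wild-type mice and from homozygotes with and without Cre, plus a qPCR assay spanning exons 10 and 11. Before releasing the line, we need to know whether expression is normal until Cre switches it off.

The usual check is the existing qPCR, but it also counts defective messages. The cassette's donor can splice straight to exon 5, dropping those 103 bases from some transcripts before Cre and, at an affected locus, essentially all afterwards. Labs report mixed outcomes and the frequency is unknown, so test every line.

1. Add a qPCR joining the end of exon 4 to exon 5. This matters most, because skipped transcripts lack that junction.
2. Express both assays as 100 × 2^(−ΔΔCt) percent of wild type. A lower value at the new junction supports skipping.
3. Amplify cDNA from exon 3 to exons 5 and 6, since one pair can miss an isoform. Sequence even faint bands, looking for a 103-base loss.
4. Confirm that skipping creates an early stop. Losing 103 bases shifts the frame, as any chosen site should, whereas an in-frame loss could preserve function.
5. Phenotype with wild-type and Cre-negative controls, because the unrecombined allele may be impaired. Confirm protein loss where possible.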